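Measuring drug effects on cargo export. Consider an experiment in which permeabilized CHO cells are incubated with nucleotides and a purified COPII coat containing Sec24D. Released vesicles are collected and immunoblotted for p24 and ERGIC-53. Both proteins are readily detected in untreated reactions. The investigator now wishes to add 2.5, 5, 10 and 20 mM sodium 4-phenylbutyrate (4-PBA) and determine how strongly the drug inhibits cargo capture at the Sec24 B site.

The usual buffers, B88 and KHM, suit routine budding but are risky here because they contain about 110–160 mM acetate. Acetate binds the same arginines that recognize the carboxylates of export signals and 4-PBA. In such excess, it can weaken baseline capture and mask a millimolar ligand. For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate).

Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2 instead. Wash and resuspend the permeabilized cells in this buffer, keep coat proteins in chloride, and equalize sodium across doses with NaCl.

Incubate for 10 minutes at 37°C, including Sec24D L750W to define complete blockade. Correct for vesicle yield by dividing each cargo's treated/control ratio by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, which should change together. Expect 10 mM drug to roughly halve packaging.

The size of acetate's effect on budding is not established. To measure it, compare the two anions at equal ionic strength, each with and without drug.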